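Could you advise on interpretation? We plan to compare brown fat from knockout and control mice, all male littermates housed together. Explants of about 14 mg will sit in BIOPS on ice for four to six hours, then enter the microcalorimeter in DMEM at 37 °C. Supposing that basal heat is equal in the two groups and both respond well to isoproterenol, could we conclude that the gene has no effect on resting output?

Most people would first question the animals' background and housing, but co-housed littermates answer that. My concern is that every sample passes through the same temperature treatment before you see it. If that removes a sensitive activity, you end up comparing only the resistant remainder. Protein blots offer an example: gentle warming can wipe out the band of a very hydrophobic protein, probably by aggregation, while the loading control looks perfect.

Your isoproterenol response is like that loading control. Brown fat retains its stimulated output after iced BIOPS, but loses roughly half its basal heat, and brief rewarming does not restore it. We don't know why. If your gene contributes to the lost portion, a real difference could disappear. You could conclude only that the groups look alike after chilling.

To ask about native output, put the explants immediately into prewarmed high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Keep them at 37 °C, alternate genotypes during dissection, and load within six hours. Basal heat shows no detectable rundown under those conditions, but the evidence is slim and doesn't cover your knockout. Include freshly harvested pieces of each genotype, and compare their unstimulated heat per gram with that of the held ones.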